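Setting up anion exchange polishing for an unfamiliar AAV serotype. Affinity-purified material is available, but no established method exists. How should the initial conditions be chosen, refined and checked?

Start with a quaternary amine monolith and a shallow salt gradient at pH 9.

1. Check capsid stability in the loading buffer, then dilute eluate below 3 mS/cm in 20 mM bis-tris propane, 2 mM MgCl2 and 0.001% poloxamer 188.
2. Load about 1e13 capsids per mL of column. Run 0 to 300 mM NaCl over 60 column volumes, then strip with 1 M. Empties usually elute first, with A260/A280 near 0.6, versus 1.3 to 1.4 for fulls.
3. Compare pH 8.5, 9 and 9.5, then 2, 5 and 10 mM MgCl2 in the running buffers. Depending on serotype, magnesium may resolve a late peak of capsids with exposed VP1 N termini. If resolution stays poor, try sodium acetate, keeping density separation as the fallback for empties.
4. Neutralize fractions immediately. Check genome balance by ddPCR, fullness by mass photometry, aggregation and potency. Test any late peak separately, since its fulls may be less potent.
5. Confirm at the intended load with three runs, ideally from different lots.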